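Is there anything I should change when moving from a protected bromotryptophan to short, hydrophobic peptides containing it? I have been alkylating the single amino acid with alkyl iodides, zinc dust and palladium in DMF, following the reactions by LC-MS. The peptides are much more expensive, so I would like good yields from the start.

Use 3:2 DMF/DMSO for any peptide that DMF dissolves poorly, confirming dissolution at the concentration you will run. Conditions that suit the amino acid can leave a hydrophobic peptide sitting as solid, with little coupling and considerable debromination. The reaction accepts DMSO, yet does better with DMF as the main component than in DMSO alone. A 3:1 blend can also succeed, even with some solid remaining. These proportions are not broadly validated, so compare small portions and judge them by product formed, since disappearing bromide includes debromination.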